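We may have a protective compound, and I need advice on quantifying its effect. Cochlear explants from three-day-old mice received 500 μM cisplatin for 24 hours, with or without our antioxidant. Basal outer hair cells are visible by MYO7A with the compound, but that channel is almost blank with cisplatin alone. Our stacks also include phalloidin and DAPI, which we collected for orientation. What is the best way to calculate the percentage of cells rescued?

First establish whether there was any loss to prevent. This regimen can strip away MYO7A staining while sparing nearly every hair cell, most likely by shutting down translation. A compound that merely keeps cells brighter would then appear to save them.

1. Reopen the stacks blind, with MYO7A hidden. Mark a cell present wherever an actin bundle or cuticular plate tops an unbroken nucleus in the hair cell layer. Tally holes and fragmented nuclei separately.
2. Compare cells per 100 μm at equivalent basal positions, including untreated controls. If cisplatin alone leaves full rows, there is no rescue percentage to calculate. Describe the effect as preserved MYO7A intensity.
3. Repeat with an arm near 100 μM, where hair cells actually die. Include cleaved caspase-3, using side views to separate out supporting cell labeling.
4. Let matching cultures recover without drugs for 24 hours. Expect the 500 μM group to regain most staining unaided, which may erase your compound's advantage.

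Claim protection only if structural counts remain higher after washout. Even that leaves function, lasting survival, and adult ears untested.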